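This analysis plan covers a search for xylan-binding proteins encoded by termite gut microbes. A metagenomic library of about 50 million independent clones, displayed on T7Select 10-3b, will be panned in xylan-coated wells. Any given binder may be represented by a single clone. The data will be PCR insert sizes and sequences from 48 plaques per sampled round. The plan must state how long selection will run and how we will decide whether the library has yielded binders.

Selection will run for eight rounds, and negative plaques in early rounds will not be grounds for stopping. In T7 panning on mucin, a fucose-binding clone starting at one in 10⁸ needs six or more rounds to reach about 10%. That is an average gain of at most about 15-fold per round. At a steady 15-fold, the customary four rounds leave it near one in 2,000, which 48 plaques would almost certainly miss. The rate on xylan is not established, so we will check it first.

1. We will dilute phage displaying a known xylan binder into insertless phage at several ratios, including one in 50 million. These mixtures will be panned under our library conditions, with plaque PCR after each round to find when the binder reaches about 10%.
2. If the binder never appears, we will review coating, washing and elution before screening the library.
3. Library input will be about 3,000 copies per clone. Binding will be overnight at 4°C in round one and for two hours at 37°C thereafter, with shaking at 100 rpm from round six. The blocker will alternate between 3% BSA and 5% skim milk every two rounds.
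4. Wells will receive six washes with Tween-containing buffer and three without. Phage will be eluted for an hour at 37°C with xylose or soluble xylan, then amplified for the next round.
5. Enrichment will be judged by recurring insert sizes, confirmed by sequencing. A few clones are likely to dominate, and we will not treat them as a complete inventory.
6. Hits will be tested as purified proteins, because some enriched clones show no detectable binding and the eluting sugar does not reliably predict specificity.

A quick control will not shorten the schedule, since unknown binders may rise more slowly. We will assess the library after round eight, or later if the control requires more rounds.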